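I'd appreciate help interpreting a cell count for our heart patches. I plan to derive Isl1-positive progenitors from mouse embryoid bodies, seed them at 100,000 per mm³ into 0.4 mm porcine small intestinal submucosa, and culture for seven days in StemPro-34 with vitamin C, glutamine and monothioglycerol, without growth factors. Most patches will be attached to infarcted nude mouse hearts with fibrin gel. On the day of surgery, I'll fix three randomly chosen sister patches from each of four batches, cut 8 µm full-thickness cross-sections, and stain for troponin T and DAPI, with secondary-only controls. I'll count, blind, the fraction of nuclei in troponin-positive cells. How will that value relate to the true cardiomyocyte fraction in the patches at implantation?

My first thought is that the submucosa could change the cells, since its matrix and retained growth factors may influence proliferation and differentiation even in medium without added factors. But would that make the count wrong? The sister patches spend the same seven days on the same scaffold and are fixed on the day of surgery, so whatever it does is present in both the counted and the implanted patches. It would matter for explaining why the cells differentiated, but it does not bias the measurement of what they have become.

Next I wonder about the denominator, because submucosa can retain porcine nuclear material that takes up DAPI. Your seeding density corresponds to roughly 800 cells per square millimetre of an 8 µm section, before any growth or loss. To pull a true 50% down to 40%, the scaffold would need to contribute one convincing nucleus for every four mouse nuclei. That is unlikely with properly decellularised material and reasonable cell retention, and a section of unseeded scaffold would readily show it.

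Then I ask whether nuclei fairly represent cells. Adult mouse cardiomyocytes are mostly binucleate, which would inflate the fraction, but these week-old derivatives should be predominantly mononucleate. Even if a tenth were binucleate, a true 50% would read only about 52%. In crowded areas, a neighbouring nucleus can also be assigned to troponin-positive cytoplasm, although sections about one nucleus thick limit this if you require staining around the nucleus.

I would therefore expect your value to be a good estimate of the cardiomyocyte fraction at implantation, with counting bias of roughly a few percentage points and no correction needed. Random sister patches and full-thickness sections sample the right population at the right time. I would report it for each batch as the percentage of nuclei in troponin T-positive cells, which includes immature cardiomyocytes and excludes progenitors that may differentiate later.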